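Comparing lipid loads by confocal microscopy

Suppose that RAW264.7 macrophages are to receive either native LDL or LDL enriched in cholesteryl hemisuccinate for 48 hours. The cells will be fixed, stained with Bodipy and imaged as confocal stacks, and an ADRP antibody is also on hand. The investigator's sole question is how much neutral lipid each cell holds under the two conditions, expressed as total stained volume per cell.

Add up the Bodipy-positive volume within each cell.

This loading does cause trouble when the aim is to count cytosolic droplets. ADRP forms convincing rings around lipid in hemisuccinate-loaded mouse macrophages, although storage is likely mainly endolysosomal, so a ring count may be too high. Laboratories differ in their results, and anyone counting droplets should check their own cells by staining ADRP, LAMP-2 and Bodipy together. The present question, however, concerns only the total. A stained structure contributes the same volume whether it is called a droplet or an endolysosome, so the ordinary procedure applies.

1. Load both groups at the same concentration, within 300–400 µg LDL protein/ml. Keep serum in the medium, since bench experience is that native LDL otherwise loads these cells heavily.

2. Monitor viability, because hemisuccinate is toxic, and exclude dead cells by the same rule in both groups.

3. Fix and stain all samples in parallel, including a stain that allows each cell to be outlined.

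4. Choose acquisition settings that avoid saturating the brightest sample. Use these throughout, with stacks covering the full depth of the cells.

5. Subtract background and apply one Bodipy threshold to every image. Include all signal above that threshold, whether or not ADRP surrounds it.

6. For each cell, calculate stained volume as the number of Bodipy-positive voxels multiplied by the volume of one voxel.

7. Average the cells within each independent culture, and compare the treatments using cultures as the replicates.

Sorting the structures by compartment would merely divide this sum into parts that add back to the same figure. Proceed with Bodipy, and report the result as total neutral lipid volume per cell.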